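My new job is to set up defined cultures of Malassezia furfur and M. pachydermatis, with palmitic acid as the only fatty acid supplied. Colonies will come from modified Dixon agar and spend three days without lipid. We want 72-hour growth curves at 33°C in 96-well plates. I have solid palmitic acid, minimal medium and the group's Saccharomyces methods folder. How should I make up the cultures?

Death during starvation is the first worry, but viability halves only every six to eight days in these yeasts, so three days should leave plenty. The harder matter is that my nutrient won't dissolve unaided. Anything I add to disperse it becomes part of the experiment. An additive that feeds the cells gives false positives, one that doesn't suit them gives false negatives, and success in another genus excludes neither.

Tween would make the first error, because it supplies mixed fatty acids. The Saccharomyces methods would lead me to Brij-58 and the second error, so that I would write off palmitate as a sole lipid.

I couldn't deduce this from the chemistry, and it has no established explanation, but starved cells of both species fail in Brij-58 even with 1 mM palmitic or oleic acid. They grow efficiently on either in 1% Tergitol NP-40, and not at all on that detergent alone. I'll order it, making sure that I'm not sent Nonidet P-40.

I'll suspend colonies in plain water and starve them at about 5 million cells per ml. The stock will be 10 mM palmitic acid in 10% Tergitol, warmed, filtered and rewarmed before use. Stock and cells each get diluted tenfold, in 150 µl per well, with matching cell-free blanks. As the evidence covers just one strain per species, my first plate will compare carriers with and without palmitate. I expect growth only where Tergitol and palmitate are together.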